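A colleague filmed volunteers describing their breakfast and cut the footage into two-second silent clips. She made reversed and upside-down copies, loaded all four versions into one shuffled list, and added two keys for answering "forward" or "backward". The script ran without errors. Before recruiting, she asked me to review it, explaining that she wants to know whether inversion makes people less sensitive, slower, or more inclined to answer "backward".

Most people would start with that single shuffle, since randomization usually protects a comparison. Here, though, the question amounts to "Does this look normal?", and orientation offers a conspicuous answer of its own. Upright faces may attract "forward" responses, while constant flipping may especially delay responses to inverted ones. Two of her three outcomes could therefore differ because of the list.

My main request was to split it into an upright block and an inverted block, with a break between them and half the participants starting with each. Both blocks should use the same clips, with equal numbers of forward and reversed trials in random order. Answers should be accepted only after playback ends.

She should still expect better sensitivity for upright faces, but the criterion and speed differences may become too small to detect. She should also check whether the orientation effect depends on which block came first.

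I added that the evidence is limited and the explanation is tentative. To test the design's influence, she could randomly assign people to equally long shuffled or blocked sessions and examine the design-by-orientation interaction.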